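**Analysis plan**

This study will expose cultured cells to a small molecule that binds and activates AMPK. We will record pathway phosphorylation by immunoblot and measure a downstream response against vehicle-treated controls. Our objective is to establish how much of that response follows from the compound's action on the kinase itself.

We will first titrate from 0.1 to 10 µM under the final assay conditions. The primary comparison will use the lowest dose producing strong ACC and raptor phosphorylation with AMPK Thr172 near baseline. Simply maximising the dose could overstate the direct effect, because some activators then impair mitochondria and stimulate AMPK through AMP. Doses that elevate phospho-Thr172 will be flagged, checked by respirometry and reported separately. For MK-8722, we expect to select roughly 1 µM or below, although that guide comes from few cell types and does not transfer to other compounds.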